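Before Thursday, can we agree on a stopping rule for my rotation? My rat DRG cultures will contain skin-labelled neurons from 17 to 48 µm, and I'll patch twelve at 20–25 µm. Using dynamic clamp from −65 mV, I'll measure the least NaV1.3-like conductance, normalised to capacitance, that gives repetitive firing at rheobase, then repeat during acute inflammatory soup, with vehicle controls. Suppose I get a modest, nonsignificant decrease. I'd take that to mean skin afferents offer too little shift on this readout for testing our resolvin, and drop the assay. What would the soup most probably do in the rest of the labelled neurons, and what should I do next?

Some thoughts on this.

Your vehicle controls should cover drift during recording, and normalising to capacitance removes the simple effect of membrane area. Twelve cells could miss a modest shift, but the bigger issue is whether cells of 20–25 µm can speak for a population reaching 48 µm. Normalisation won't make their channels the same.

Your readout measures how much added inward current tips a neuron into repetitive firing, which depends on the balance of currents just below threshold. Small neurons are mostly C-fibre cells that rely heavily on NaV1.8, activating at fairly depolarised voltages. Soup can sensitise them in familiar ways without greatly changing how much NaV1.3-like conductance they need. Any that already fire repetitively also have little room to shift.

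The larger neurons are more often myelinated afferents, which typically fire once at onset because low-threshold potassium currents restrain them. Your added conductance competes directly with that brake. If the mediators weaken it or strengthen subthreshold inward current, the required conductance should fall, even if soup alone never produces repetitive firing. Might these cells simply lack the receptors? Some probably will, particularly among the largest, but responsiveness to serotonin and prostaglandins isn't confined to small nociceptors. So I wouldn't treat your sample as the best case.

My expectation is that soup will lower the required conductance in the medium and larger labelled neurons, probably more clearly than in your small ones. I'm moderately confident of the direction and less sure of the size, so I wouldn't agree to that stopping rule. Next, run the same paired protocol with vehicle controls in about twelve labelled cells above 30 µm, analysed separately. Decide beforehand what shift would suffice for testing the resolvin, and drop the assay only if the confidence intervals exclude it in both size groups.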